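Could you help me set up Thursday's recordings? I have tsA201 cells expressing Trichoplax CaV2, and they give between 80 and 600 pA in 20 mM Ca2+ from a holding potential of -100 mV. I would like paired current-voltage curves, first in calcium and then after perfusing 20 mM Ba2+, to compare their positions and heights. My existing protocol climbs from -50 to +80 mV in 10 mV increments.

The essential edit is to insert a 50 ms segment at -200 mV directly ahead of each test pulse. As written, your protocol would lose barium current as it climbed, distorting both the curve and the amplitude ratio. Pausing for even 60 s at your holding potential will not cure that, but the added segment prevents it.

1. Program a baseline at -100 mV, the prepulse, a 200 ms test pulse, and a return to -100 mV. Leave 30 s between sweeps and use this for both ions.
2. Choose cells carrying roughly 100 pA in calcium, to limit voltage error when barium enlarges the current.
3. On your first cells, deliver repeated +10 mV pulses with and without the prepulse in each solution. It should steady barium responses and leave calcium responses alone. Why it works is unknown, so verify it on your rig.
4. Collect the paired curves, watching for rising leak from stressed seals.

Expect maxima around +20 mV in calcium and 0 mV in barium, with barium roughly one and a half times larger.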